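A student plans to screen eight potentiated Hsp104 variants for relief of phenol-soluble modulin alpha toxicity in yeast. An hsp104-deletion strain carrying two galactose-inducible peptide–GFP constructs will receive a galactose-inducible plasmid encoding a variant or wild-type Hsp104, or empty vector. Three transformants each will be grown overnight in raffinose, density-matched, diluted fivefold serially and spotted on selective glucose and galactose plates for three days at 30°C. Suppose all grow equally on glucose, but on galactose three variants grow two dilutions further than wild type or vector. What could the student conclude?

Two fivefold steps amount to roughly a 25-fold shift in the spotting endpoint, which is substantial for this assay. Equal growth on glucose, where both the peptide and Hsp104 are repressed, shows that similar numbers of viable cells were spotted. Raffinose pregrowth allows prompt induction while limiting earlier selection against the toxic constructs.

The main alternative is that the variants help by lowering the amount of peptide. An extra galactose promoter could compete for transcription factors, but the wild-type Hsp104 plasmid carries the same promoter and gives no rescue, so that explanation fails. A variant-specific fall in expression or increase in turnover remains possible. It would change the explanation for the rescue, although the growth benefit would still be real. An immunoblot for GFP and Hsp104 after several hours of induction would address this.

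Spontaneous suppressors or loss of a peptide construct could also allow growth. These would tend to give scattered colonies or one exceptional transformant, whereas uniform improvement across three transformants would be hard to explain that way. Potentiated variants can themselves slow yeast growth, but this works against rescue. It could hide activity among the other five variants and would be unlikely to create the three hits.

The student could therefore conclude that these three variants suppress the toxicity of the phenol-soluble modulin alpha–GFP fusion in yeast, under conditions where wild-type Hsp104 gives no detectable benefit. This assumes that the vector control grows poorly on galactose relative to a GFP-only strain, as the screen intends. The result does not yet show that the variants dissolve peptide aggregates, or that the other five are inactive. The immunoblot, along with microscopy of the GFP inclusions, is the sensible next step towards a mechanism.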